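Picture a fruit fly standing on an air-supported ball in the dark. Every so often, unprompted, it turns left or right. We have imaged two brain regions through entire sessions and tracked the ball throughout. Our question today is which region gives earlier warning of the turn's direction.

You will be tempted to line up the turns and see where decoding rises first. But suppose neither region forecasts anything, and one simply changes more slowly. Whatever state it holds at the turn, it also held a while before. It wins your race on memory alone, and it passes a permutation test too.

So let the clock pick your windows. Step evenly through every pause, look only backward, and record whether a left turn, a right turn or nothing follows within each horizon. Keep all those nothings. Then ask, on held-out blocks, how much each region reduces log loss over a model without it, separately for direction and timing. That is your comparison.

If you still want aligned curves, cluster each region's activity into states and estimate the transition matrix at step Δt. The relaxation time is τ = −Δt/ln|λ|, where λ is the eigenvalue of second-largest magnitude. Compare those times. Then simulate each matrix, letting an independent random gate release turns from direction-associated states at the real rate, and see whether your ramps reappear. Bear in mind that this advice comes from models and awaits validation on recordings.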